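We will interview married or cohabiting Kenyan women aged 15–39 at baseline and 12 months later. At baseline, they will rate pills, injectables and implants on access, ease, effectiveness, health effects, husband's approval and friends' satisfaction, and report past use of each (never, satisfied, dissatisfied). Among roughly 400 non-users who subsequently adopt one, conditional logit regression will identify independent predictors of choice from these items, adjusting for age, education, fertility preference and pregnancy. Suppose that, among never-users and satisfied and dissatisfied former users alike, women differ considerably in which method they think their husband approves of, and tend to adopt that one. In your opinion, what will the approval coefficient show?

Consider a woman in your sample. At baseline she has a view of which method her husband would accept. Months pass, perhaps with a birth or a conversation at home, before she reaches a provider and chooses. The model compares the three methods within that woman, so approval is informative only if she rates them differently. A husband thought to approve of all or none contributes nothing to that coefficient, but you have stipulated considerable differences between methods.

One concern is that past satisfaction partly reflects her beliefs, including whether her husband objected, so adjusting for it could absorb the approval association. To erase it, approval would have to say almost nothing about choice once her history was known. Yet women tend to adopt the approved method among never-users, satisfied former users and dissatisfied former users alike. That is the variation the adjusted coefficient draws on, so some shrinkage is plausible but disappearance is not. Overlap with friends' satisfaction or perceived health effects could also reduce it, though that overlap would have to be very strong, and nothing here suggests it is.

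Her baseline view might also be stale by the time she chooses, or a stock-out might override it. Either would dilute the association, but the tendency you describe already links her stated view to her eventual choice, so it has survived the wait.

I expect a positive approval coefficient, with an adjusted odds ratio above one, probably distinguishable from no effect with roughly 400 adopters. Its size cannot be inferred from these facts. Enter age, education, fertility preference and pregnancy as interactions with method, since they otherwise cancel within each woman. Read the result as showing that perceived approval independently predicts choice among adopters, without establishing that his actual approval causes it.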